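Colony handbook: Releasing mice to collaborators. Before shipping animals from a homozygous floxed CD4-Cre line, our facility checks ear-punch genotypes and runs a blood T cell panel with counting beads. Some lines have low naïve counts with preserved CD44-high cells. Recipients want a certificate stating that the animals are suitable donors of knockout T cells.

1. Hold certification for lines with this profile. Ear DNA establishes inheritance only. When mutant T cells fare badly, the few that avoided recombination can multiply until they dominate the CD44-high pool.

2. Test sorted cells from littermates at the intended age of use, since this is the deciding evidence. Run floxed-versus-deleted PCR on six fractions: naïve, CD62L−CD44+, and CD62L+CD44+, each from CD4 and CD8 cells. Affected subsets vary by line, and neither youth nor normal CD44-high percentages guarantees deletion.

3. Follow double bands with qPCR to size the problem. Subtract reference locus Ct from floxed exon Ct, then subtract the same difference for Cre-negative floxed cells, giving ΔΔCt. With r = 2^(−ΔΔCt), the fully deleted cell fraction lies between max(1 − 2r, 0) and 1 − r.

4. Certify only the subsets and ages with confirmed deletion. How often outgrowth occurs across genes is unknown, so every line needs its own check.

5. Record undeleted populations as replacements for mutants that failed to persist or compete. Recipients might otherwise mistake them for knockout memory cells.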